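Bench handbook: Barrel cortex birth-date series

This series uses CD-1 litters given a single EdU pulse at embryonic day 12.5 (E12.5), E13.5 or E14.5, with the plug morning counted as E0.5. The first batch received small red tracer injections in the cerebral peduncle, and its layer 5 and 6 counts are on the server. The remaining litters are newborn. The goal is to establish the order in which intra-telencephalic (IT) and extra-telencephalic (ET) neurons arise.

1. Identify IT neurons by filling the corpus callosum. Peduncle injections mostly mark E13.5 neurons and miss the non-callosal E12.5 cohort, so scoring red-negative cells as IT can invert the sequence.
2. Operate on postnatal day 5, because later pruning removes roughly two thirds of layer 6 callosal labeling.
3. Inject green 0.5% cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. To saturate the tract, spread about 460 nl per site across depths of 1.05–1.35 mm, no faster than about 9 nl per second.
4. Inspect pilots after two hours, since leakage could label other pathways.
5. Give some pups red tracer subcortically to verify specificity. Overlap should be almost absent.
6. Examine the opposite cortex on day 10. Expect green in most upper-layer and 5A neurons and roughly 30% of 5B and 6. Discard poor fills, which exaggerate ET numbers.
7. Divide green EdU-positive excitatory neurons by all EdU-positive excitatory neurons to obtain each layer and date's IT fraction.
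8. Treat green-negative cells as only presumptive ET, since filling may be incomplete. List double negatives separately and test TLE4.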